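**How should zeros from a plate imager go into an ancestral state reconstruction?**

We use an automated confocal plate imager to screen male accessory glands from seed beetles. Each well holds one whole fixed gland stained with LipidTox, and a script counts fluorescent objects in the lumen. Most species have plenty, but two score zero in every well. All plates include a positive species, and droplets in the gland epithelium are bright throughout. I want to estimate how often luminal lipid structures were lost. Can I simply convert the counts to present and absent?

**Best answer**

Convert the clear positives, but enter the zeros as unknown. Your script can count only what the dye reached, and a fixed gland wall may exclude dye in one species while admitting it in a relative. Every replicate well then contains the same barrier. Your positive species checks the reagents and imager, and bright epithelial droplets show only that dye got as far as the wall.

Take those two species through these steps:

1. Look at glands from mature virgin males by bright-field and differential interference contrast (DIC), including living glands if possible. Packed globules in a lumen that will not stain suggest poor access, although DIC cannot tell you whether they are lipid.
2. Fix more glands for 20 minutes in 4% paraformaldehyde and **puncture each one before staining**. This matters most, because it puts dye directly on the secretion. Start with LipidTox at 1:50 in PBS for an hour.
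3. Puncture a positive species alongside them to check that the structures survive handling.
4. Confirm in transmitted light that the contents remain, then image near the hole. Choose these fields by hand, since automatic positioning may miss it.
5. Stain further opened glands with LysoTracker Deep Red at 1:100 for an hour. It is not lipid-specific, but it checks for a failure peculiar to the first dye. Confirm that it labels the structures in your positive beetles.

Adding detergent or solvent to the wells is no substitute, as either can extract lipid.

Score present if luminal structures take up LipidTox in intact or opened glands. Score absent only if exposed contents are negative with both dyes and DIC shows nothing like the structures in positive species. Conflicts stay unknown. Report all four observations, and word absence as "no detectable neutral lipid structures", since polar or finely dispersed lipid could remain.

How often walls exclude dye is not established, so your opened glands will have to settle it for these species.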